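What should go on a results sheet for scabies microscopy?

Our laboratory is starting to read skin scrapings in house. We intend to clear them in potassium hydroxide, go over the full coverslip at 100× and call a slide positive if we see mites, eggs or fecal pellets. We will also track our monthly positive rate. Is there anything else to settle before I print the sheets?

Best answer: Give fragments two rows of their own. Scalpels chop mites up and hatching leaves broken shells, and readers seeking whole specimens can dismiss both as dirt. That may cost up to a third of your positives, although the evidence is limited.

Define mite fragments as stray legs, mouthpart pieces or bits of body. Define shell fragments as V-shaped splits, boat-shaped halves, slivers or scraps, and have someone confirm the last two. Teach these from images. Each month, report positive slides over slides examined, both with and without the new rows, to see what they contribute.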